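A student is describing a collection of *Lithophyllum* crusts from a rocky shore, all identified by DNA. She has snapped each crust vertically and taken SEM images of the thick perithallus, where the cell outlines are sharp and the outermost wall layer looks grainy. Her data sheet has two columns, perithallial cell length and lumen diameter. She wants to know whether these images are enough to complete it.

A hasty verdict would reject good images because their walls look grainy.

**1. When does that graininess cause trouble?**

It matters when primary crystallite shape is scored for clade assignment. Perithallial crystallites often look ragged or granular even in a specimen with rhomboidal plates. Shape is better scored in the hypothallus, either at the base or over a buried conceptacle. Results vary among labs, so anyone scoring shape should check both tissues in a sequenced specimen.

**2. Which fact settles this case?**

The data sheet asks only for cell length and lumen diameter. These depend on cell outlines, which are sharp here. Whether the tiny crystallites within a wall look like plates or grains enters neither measurement, and DNA has already supplied the names.

**3. What should she do next?**

She should measure the images she has. As usual, she calibrates against the scale bar, selects cells broken lengthwise through the middle, and reports the range for each crust. Moving to the hypothallus would give her the dimensions of the wrong cells.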